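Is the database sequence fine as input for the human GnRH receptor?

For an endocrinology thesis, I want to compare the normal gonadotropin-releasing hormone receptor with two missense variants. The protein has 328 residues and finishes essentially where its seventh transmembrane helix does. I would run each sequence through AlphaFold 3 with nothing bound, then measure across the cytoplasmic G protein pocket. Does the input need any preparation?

Submit all 328 residues and measure the pocket as you planned.

Editing the input becomes worthwhile when a floppy part of the chain can settle in the space being measured. Human PAR1 is the example to remember: when it has no partner, AlphaFold 3 frequently threads its disordered C-terminal tail into the G protein pocket. For that receptor, you locate the tail, repeat the prediction without it if it goes in, and shorten every form alike if the widths move.

Your receptor ends at its last membrane helix, so it has no cytoplasmic tail to put there. Cutting it back would only remove part of the helical bundle you want to study.

Make 100 models of each variant from 20 seeds, at five models per seed. Pick alpha-carbon pairs facing each other across the pocket, such as positions at the cytoplasmic ends of helices 3 and 6, and use those pairs throughout. Compare the resulting distributions, and use any difference to choose which variant to test first in a signaling assay.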